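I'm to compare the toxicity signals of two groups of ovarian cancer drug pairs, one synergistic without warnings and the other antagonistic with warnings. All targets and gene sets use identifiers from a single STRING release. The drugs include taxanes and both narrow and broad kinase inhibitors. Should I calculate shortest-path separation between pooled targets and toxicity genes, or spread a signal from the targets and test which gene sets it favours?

The usual worry is losing genes to mismatched names, but the shared identifiers dispose of that.

I'm more concerned that the things being scored differ in breadth. If breadth alone moves a score, the broader group will seem to have more of whatever I say I'm measuring. It reminds me of timing mice on a rotating rod: animals that cling and ride around stay on longer, and get credit for coordination without walking any better.

My equivalent of clinging could be having many targets, or well-connected ones, which would shorten paths to nearly everything. That is only a possible cause. What I can rely on is the tendency of synergistic, unflagged pairs to come out nearer to both toxicity and disease genes. With separation, I'd probably report the wrong group as hazardous.

So proximity can't stand in for risk, and I'll take the second route, which distinguishes the two signals better. I'll keep edges above 400, seed a random walk with each pair's targets, and run it to convergence with restart probability 0.5. Non-seed genes above the elbow will go into preranked enrichment, with disease and toxicity sets kept separate, and I'll compare groups by rank-sum tests in both directions. Flagged pairs should score higher for general toxicity and liver injury. Cardiotoxicity and neurotoxicity may still point the wrong way, so I'll check their overlap with the ovarian cancer genes.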